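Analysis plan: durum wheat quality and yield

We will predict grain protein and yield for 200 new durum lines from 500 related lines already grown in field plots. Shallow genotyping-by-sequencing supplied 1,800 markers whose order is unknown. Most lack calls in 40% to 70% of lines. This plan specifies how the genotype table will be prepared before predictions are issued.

Decision rule. For each trait, we will adopt the imputer with the highest average correlation between predictions and held-out phenotypes. All options will share one ridge regression procedure and the same repeated folds. We will also check within subpopulations, where group differences cannot inflate accuracy.

Options. Marker means will be the baseline and random forest regression the challenger. Both will cover all 700 lines, exclude phenotypes and retain markers up to 70% missing. Starting from means, we will visit markers in ascending order of missingness, train 100 trees on observed calls using the remaining markers, and insert continuous estimates. We will allow ten sweeps, reverting one sweep and stopping if sum((new − old)²)/sum(new²) rises.

Genotype recovery. Masked-call R² will be descriptive only, and a median near zero will disqualify nothing. Heavy missingness depresses recovery, yet it is also where multivariate methods tend to beat means most, possibly because weak signals accumulate across markers.

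Limits. Support comes from a few crop panels, so we will keep means if prediction does not improve.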